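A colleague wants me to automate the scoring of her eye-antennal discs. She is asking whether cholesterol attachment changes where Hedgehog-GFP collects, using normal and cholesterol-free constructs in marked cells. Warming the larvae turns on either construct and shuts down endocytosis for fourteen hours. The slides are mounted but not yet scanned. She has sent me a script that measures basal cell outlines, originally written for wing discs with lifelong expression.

Running the existing script on basal scans would be anyone's first attempt, but it could make both constructs look nearly absent. It was built for tissue that held a gradient before endocytosis stopped. Her tissue starts without tagged protein, and that history matters. In wing discs, normal Hedgehog induced with the block forms apically biased puncta without basal outlines, while the cholesterol-free form coats apical surfaces and collects in the lumen.

My main request will be complete stacks at 0.5 µm spacing, including the lumen. I will examine XZ projections before writing any masks and mark the peripodial layer separately, since it may express too.

For discrete puncta, I will tune detection on uninduced discs, beginning with a minimum volume of 0.03 µm³, and record depth and shortest 3D distance to the source. Continuous signal cannot be counted reliably as particles, so I will compare the constructs using intensity profiles through depth.

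My expectations come from qualitative wing patterns. To check them here, I will ask for blocked, constitutively expressing eye discs as well.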